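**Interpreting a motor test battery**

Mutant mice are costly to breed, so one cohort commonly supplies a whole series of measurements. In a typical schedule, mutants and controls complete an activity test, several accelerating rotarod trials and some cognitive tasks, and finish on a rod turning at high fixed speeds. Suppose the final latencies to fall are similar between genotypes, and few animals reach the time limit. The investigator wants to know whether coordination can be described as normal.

The rod appears twice in this schedule, so the mice reach the final test already trained. Even a few accelerating trials may teach impaired mutants enough to match controls at every fixed speed. Identical schedules offer no protection, because genotypes can profit unequally from practice, and this can happen well below the time limit.

Begin by listing each animal's motor tests, trial counts and ages. Then run the fixed speeds on age-matched littermates with no rod experience. Failing that, give the original cohort a hard, unfamiliar task, such as rapid reversals, and repeat the familiar protocol alongside it to control for ageing. Inspect trials and sexes separately before averaging.

A deficit restricted to naive mice or the new task points to compensation, although a new task may simply be harder. Normal performance throughout supports intact coordination. Evidence for masking is still narrow, and it can be tested by randomising littermates to training or none and estimating the genotype-by-training interaction.

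Without further checks, report no detectable difference in previously trained mice, adding that a compensated deficit remains possible.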